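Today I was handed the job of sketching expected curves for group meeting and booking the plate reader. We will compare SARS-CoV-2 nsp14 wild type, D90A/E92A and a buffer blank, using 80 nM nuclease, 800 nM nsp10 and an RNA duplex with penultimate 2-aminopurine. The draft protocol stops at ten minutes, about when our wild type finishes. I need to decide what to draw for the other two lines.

I can draw the blank flat, but the mutant gets a question mark. Losing two catalytic carboxylates makes a flat line tempting, yet labs disagree about whether this protein is fully inactive, and nobody knows why. I will sketch both a level trace and a delayed slow rise, and let a pilot decide.

Ten minutes is too short for that pilot. Two nucleotides must come off before the reporter brightens, so a slow enzyme could still be in its lag when we stop. I will book two hours and take zero from RNA without enzyme.

I also want any rise to be interpretable on the day. We will purify the subunits separately and run nsp10 alone, each nsp14 alone, and both mixtures, keeping concentrations matched. A single component that rises about as fast as the mutant mixture would point to stray RNase. A rise requiring both would support residual catalysis, though wild-type carryover could mimic it.

After checking the same preparation by FRET, I will record activity as detected or not detected, with our conditions and detection limit.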